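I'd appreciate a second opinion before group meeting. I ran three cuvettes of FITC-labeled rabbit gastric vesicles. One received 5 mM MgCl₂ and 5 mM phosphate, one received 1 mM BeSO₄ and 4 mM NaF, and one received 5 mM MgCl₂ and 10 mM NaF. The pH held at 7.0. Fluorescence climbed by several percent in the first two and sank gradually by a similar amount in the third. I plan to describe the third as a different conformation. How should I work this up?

Go ahead with that reading. Falling FITC emission is suspect when aluminum fluoride is present, because that complex can quench the dye nonspecifically. None of your cuvettes contains aluminum, and a slow, modest decline is normal for magnesium fluoride.

Adjust for drift and added volume, then report each plateau's percentage change from its own baseline. Your phosphate cuvette supplies the true E2P reference. Describe the beryllium state as resembling it and the magnesium state as different, consistent with the actuator and nucleotide domains moving apart. These signals do not report on the luminal gate.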